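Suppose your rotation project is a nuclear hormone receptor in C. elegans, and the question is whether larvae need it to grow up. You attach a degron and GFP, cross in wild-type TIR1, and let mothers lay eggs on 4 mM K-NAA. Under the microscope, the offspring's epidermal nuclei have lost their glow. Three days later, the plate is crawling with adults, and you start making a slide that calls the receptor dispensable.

A degron phenotype can depend on which auxin you use. Worms that become adults on K-NAA may mostly arrest on IAA, and with another protein K-NAA may hit harder. Those dark nuclei won't tell you which case you have. We don't know why, or how common this is, because few targets have been examined.

So before you finish that slide, give the strain each auxin on its own plates at 4 mM. Pair IAA with the same amount of ethanol, and pair K-NAA with ordinary medium. Put the TIR1-only parent through all four treatments to catch toxicity. Follow a hundred or more synchronized animals per treatment every day through day four. Look inside the adults, too, since they can have malformed gonads. Wait at least two hours before judging GFP, and examine several tissues.

If either auxin repeatedly stops growth and your controls are fine, the receptor is needed. If both deplete it and development is normal on both, your slide may say "no requirement detected."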